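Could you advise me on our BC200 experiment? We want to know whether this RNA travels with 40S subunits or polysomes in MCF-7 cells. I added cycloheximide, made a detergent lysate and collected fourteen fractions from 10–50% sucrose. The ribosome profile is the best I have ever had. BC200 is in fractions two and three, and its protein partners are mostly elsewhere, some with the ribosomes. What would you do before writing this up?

Those stranded partners suggest that BC200 may have detached after harvest. Try much stronger fixation than polysome protocols normally use: 2% formaldehyde on the cells for 10 minutes at room temperature. Quench with glycine, then sonicate on ice to get them open, as the fixed polysomes will survive. This dose is not established across RNAs, so bracket it with 0, 0.5, 1 and 3%. Calculate the proportion of BC200 at 40S or heavier, and raise the dose until that flattens, staying below the point where lysis fails. Accept the loss of peak sharpness.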